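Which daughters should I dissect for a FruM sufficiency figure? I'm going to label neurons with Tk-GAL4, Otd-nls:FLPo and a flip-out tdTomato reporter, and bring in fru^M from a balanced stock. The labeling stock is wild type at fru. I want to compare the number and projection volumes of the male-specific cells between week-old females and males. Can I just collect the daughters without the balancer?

Those daughters will be fru^M/+, which shows an incomplete labeled set of exactly these neurons. Your figure would understate what FruM does. Females carrying fru^M over the fru^4-40 deficiency match males in number, roughly five to six per hemibrain, and in main projection volumes. Why the second allele matters is unknown.

Add fru^4-40 to your labeling stock, recombining it with any third-chromosome transgenes, and then bring in fru^M. Show fru^M/+ in its own column. Also dissect females without fru^M and three kinds of male: +/+, +/fru^4-40 and fru^M/fru^4-40.

Keep your present tools in all groups. Two copies of the X-linked driver in females and one in males is fine. Don't swap in fru^FLP, which is itself a fru allele and appears hypomorphic, though only male counts of these cells support that.

Find the cells by position and projections, count each hemibrain, and register tracings to a standard brain for volumes. Any other cell type would need its own comparison of both female genotypes with males. For this figure, make fru^M/fru^4-40 the test group.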